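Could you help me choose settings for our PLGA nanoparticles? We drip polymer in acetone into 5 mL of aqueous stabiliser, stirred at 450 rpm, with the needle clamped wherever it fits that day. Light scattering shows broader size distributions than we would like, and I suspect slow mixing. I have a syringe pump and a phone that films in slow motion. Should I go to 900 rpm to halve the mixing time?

Test needle height together with stirrer speed before committing to 900 rpm. With adequate stirring, letting drops fall a few centimetres can shorten mixing about five- to eightfold, whereas doubling speed gives roughly three- to fivefold. Your clamp position could therefore outweigh the change you propose. Under weak stirring the benefit can vanish, so you need to test combinations.

1. Cross heights of 0, 2 and 3.5 cm above the liquid with 225, 450 and 900 rpm.
2. Backlight the vial in a flat-sided water bath. Fill it with 5 mL of acidified methyl red and thymol blue solution, then add one drop containing equivalent base.
3. Film at 240 frames per second, at least four times per combination.
4. Calculate the standard deviation of normalised green intensity within a fixed region. Time its 95% approach to the average of the last ten frames, and judge differences against replicate scatter.

Those ratios rest on narrow evidence, so trust your own timings. Prepare particles at the promising settings and choose by size, polydispersity and yield, since the fastest mixing may recover less product.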